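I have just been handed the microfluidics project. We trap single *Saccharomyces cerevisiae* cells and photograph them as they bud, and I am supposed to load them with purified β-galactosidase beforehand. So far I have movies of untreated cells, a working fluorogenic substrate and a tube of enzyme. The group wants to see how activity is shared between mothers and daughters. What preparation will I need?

At 465 kDa, this cargo makes me want to strip the wall, but spheroplasts would be fragile and would not bud normally. Besides, Xfect peptide gets the enzyme into intact baker's yeast about equally well. The wall stays.

My time should go into the loading buffer first, then culture age. I will give early-log cells an hour with the complexes in 10 mM MES, pH 6.0, with no salt added. Those conditions were tuned for *Candida utilis*, so I will try MES and PBS at early and mid-log phase before filling a chip.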